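A dish of irradiated leukemia cells, shielded by a signalling drug, starts dying heavily when the antioxidant N-acetylcysteine is included. Surely the shield depended on oxidants? Yet the two compounds also kill without radiation, possibly by keeping calcium high inside the cells, while another antioxidant, vitamin C, causes no such killing.

The difficulty extends well beyond cancer research. A tool chosen for one action has another, and both move the number being recorded.

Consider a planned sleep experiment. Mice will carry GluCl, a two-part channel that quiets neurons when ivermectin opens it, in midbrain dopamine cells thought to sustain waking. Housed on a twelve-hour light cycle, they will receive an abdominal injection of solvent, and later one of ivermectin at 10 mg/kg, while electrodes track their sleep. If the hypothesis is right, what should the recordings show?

This experiment also reads a chemical's total effect as its advertised one. A second action will enlarge the result if it pushes the same way, and shrink it if it opposes. Ivermectin stands where the antioxidant stood, and sleep replaces survival. Quieting wake-promoting cells should add sleep, but any arousal from the drug would eat into that gain, and might erase or reverse it. A correct hypothesis could be abandoned.

As it happens, 10 mg/kg ivermectin can keep mice awake unaided, reducing both REM and non-REM sleep. No partner drug is required, so the thing to leave out of the control is the working channel. Give a second group the same surgery but only the β subunit. Begin at 5 mg/kg, which on limited evidence silences without noticeably upsetting control sleep; at 2.5 mg/kg, even the complete channel leaves sleep unchanged. Verify silencing and steady control sleep in your own animals, then subtract the controls' response from the experimental group's.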